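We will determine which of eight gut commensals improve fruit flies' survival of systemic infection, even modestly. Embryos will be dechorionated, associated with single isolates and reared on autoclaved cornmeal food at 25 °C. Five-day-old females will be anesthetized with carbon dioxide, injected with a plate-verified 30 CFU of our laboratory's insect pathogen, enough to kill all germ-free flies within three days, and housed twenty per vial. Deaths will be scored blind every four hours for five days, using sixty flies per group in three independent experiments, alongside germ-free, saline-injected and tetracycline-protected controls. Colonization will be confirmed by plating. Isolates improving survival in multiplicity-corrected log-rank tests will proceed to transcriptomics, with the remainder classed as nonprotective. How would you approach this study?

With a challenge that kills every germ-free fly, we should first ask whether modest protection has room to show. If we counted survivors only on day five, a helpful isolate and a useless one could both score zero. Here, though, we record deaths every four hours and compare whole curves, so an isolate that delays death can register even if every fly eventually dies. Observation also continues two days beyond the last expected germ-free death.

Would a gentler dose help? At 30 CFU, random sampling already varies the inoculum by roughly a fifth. At 10 CFU that rises to about a third, but practically every fly is still infected, so the cost is small. The gain could be large, because frequent scoring helps only if there is a delay to record. When an infection overwhelms every host, slightly better defenses may barely shift the curve. When some hosts can just contain it, the same improvement can change both timing and survival. Our dose kills every germ-free fly, so it may be saturating however small it sounds. Rescue by tetracycline cannot exclude that, since an antibiotic's effect may far exceed a commensal's.

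We would therefore reduce the challenge in roughly threefold steps, starting at 10 CFU, until a few infected germ-free flies survive. All eight isolates would then be compared at that dose and at 30 CFU, with the planned controls. Protection at either dose earns transcriptomics, and a negative at 30 CFU alone would not count as nonprotective.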